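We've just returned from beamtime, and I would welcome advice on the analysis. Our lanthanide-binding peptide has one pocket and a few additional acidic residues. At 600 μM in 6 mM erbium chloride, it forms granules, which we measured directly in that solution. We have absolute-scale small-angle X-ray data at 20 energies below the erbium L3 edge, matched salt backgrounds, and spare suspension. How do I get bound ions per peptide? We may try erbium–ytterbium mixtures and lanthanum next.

The resonant signal reflects erbium in a granule whether it is bound or merely accumulated as salt, and your background removes only the bulk solution's share. A homogeneous peptide–metal sphere can therefore overstate binding about tenfold. Adding charge-balancing chloride won't help, because every ion still counts as bound. The salt needs its own phase.

1. At each q, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R, using erbium's anomalous corrections f′ and f″. Make sure that I_R ≥ I_C²/I_S.

2. Build spheres with lognormal radii from intermixed peptide·Erₓ, peptide-free ErCl₃ and water, with volume fractions φ₁, φ₂ and 1 − φ₁ − φ₂. This choice affects your answer most.

3. Compute nᵢ = φᵢdᵢN_A/Mᵢ from each solute's mass density and formula mass, and convert to Å⁻³. For Zᵢ electrons per formula, Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂), and n_Er = xn₁ + n₂.

4. Simultaneously fit I_S = Δρ²P, I_C = Δρ·n_Er·P and I_R = n_Er²P. Here P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized sphere amplitude. Vary x, N, both densities, both fractions, mean radius and distribution width.

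5. Take x as your result, since n_Er/n₁ would put the salt back in. Your spare carboxylates make a value modestly above one reasonable.

6. Step through x, refitting everything else, and plot chi-squared. The phases share a form factor, so scattering cannot divide the erbium uniquely. Impose physical bounds on densities and fractions, and state how they move x.

7. Confirm that x times the aggregated peptide concentration does not exceed 6 mM.

8. Pellet, wash and redisperse your spare granules, then measure erbium by ICP-OES and peptide by ultraviolet absorbance. Trust this ratio if x is loosely determined. The check matters because support for the model is narrow, the salt phase is inferred, and scattering favors larger granules.

For mixtures, repeat the analysis at each metal's edge. Lanthanum's edge lies below 7 keV, where absorption can defeat measurements on concentrated samples, so use the pellet assay there.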